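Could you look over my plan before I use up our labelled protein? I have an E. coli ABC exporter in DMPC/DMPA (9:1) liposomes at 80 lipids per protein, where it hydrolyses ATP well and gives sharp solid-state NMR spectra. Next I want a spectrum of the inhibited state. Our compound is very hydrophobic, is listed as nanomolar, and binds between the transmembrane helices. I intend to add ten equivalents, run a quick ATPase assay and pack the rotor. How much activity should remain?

Provisionally, expect nearly all of it to remain. Your compound has to reach its pocket through the bilayer, and in DMPC/DMPA that can take roughly 30 times more inhibitor than in native-like lipids, possibly because it penetrates poorly. Sharp spectra and good turnover do not guarantee drug sensitivity. The evidence for that factor is narrow, so measure it with unlabelled protein first.

1. Reconstitute into your current mixture and into POPE/POPG (4:1), both at 80 lipids per protein.
2. Titrate each from one to at least 300 equivalents, preincubating for an hour at room temperature. Divide each rate by the solvent control in the same lipids.
3. Calculate the maximum membrane mole fraction of drug as R/(R + 80), where R is the number of equivalents. Ten gives 11%, while 300 gives 79%, at which aggregation or bilayer damage could mimic inhibition.
4. Choose the lipids that allow inhibition at a low dose, and pack the rotor at that verified ratio.

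If you switch, confirm that basal activity and the spectral fingerprint survive, and record a new drug-free reference, since lipids alone can move peaks.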